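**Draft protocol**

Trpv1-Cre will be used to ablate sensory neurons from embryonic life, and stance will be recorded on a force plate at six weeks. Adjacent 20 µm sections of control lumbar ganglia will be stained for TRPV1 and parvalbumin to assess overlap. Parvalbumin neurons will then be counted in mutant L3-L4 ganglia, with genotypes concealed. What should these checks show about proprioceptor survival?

**Comments**

The draft judges a marker's exclusivity at one age and one location, then relies on it everywhere. Markers are often shared at other stages or sites. In sex-reversing fetal gonads, for example, the rule "Foxl2 without Sox9" counts a separate supporting-like population as ovarian granulosa cells.

Here the extra population is a set of proprioceptors expressing Trpv1 before birth. Expect little overlap in the staining and little change in lumbar counts, even if those cells are killed. An altered stance could then be wrongly assigned entirely to pain and temperature loss.

These proprioceptors innervate back muscles and contact the median motor column. They are molecularly distinct from limb proprioceptors, and back-type cells make up only about a tenth of the L3-L4 pool. Please revise as follows.

1. Replace TRPV1 staining with a Cre reporter cross, scored at thoracic and lumbar levels.
2. Count parvalbumin and Runx3 neurons at T6-T9 separately from L3-L4, in mutants and littermates.
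3. Count innervated spindles and tendon organs in erector spinae and a hindlimb muscle.
4. Count VGLUT1 boutons on median and lateral column motor neurons separately.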